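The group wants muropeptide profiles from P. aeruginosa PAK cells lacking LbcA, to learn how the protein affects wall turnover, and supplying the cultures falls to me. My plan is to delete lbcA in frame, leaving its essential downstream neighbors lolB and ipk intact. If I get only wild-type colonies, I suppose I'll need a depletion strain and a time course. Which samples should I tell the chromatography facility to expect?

Segregant genotypes come from a second crossover followed by survival and picking, so they reflect my construct as well as the cell's need for LbcA. At this locus in PAK, exchange doesn't produce the in-frame deletion, but it does produce viable cells with aacC1 replacing lbcA, provided the cassette runs with the operon. That difference is known from bench practice rather than recorded frequencies. Wild-type colonies would be no reason to commit to depletion.

I'll clone the deletion and the co-oriented replacement together in pEX18Ap, with arms near 0.5 kb. Both sets of integrants go onto LB with 10% sucrose and no gentamicin, and I'll genotype around 50 colonies from each. Should an in-frame mutant surprise me, I'll check lolB-ipk expression and use it.

I expect to work with the replacement, confirmed by colony PCR and vector-marker loss. Any muropeptide change must be reversed by lbcA alone before I credit it to LbcA. I'll book three sample groups: the parent, the cassette mutant, and the complemented mutant.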